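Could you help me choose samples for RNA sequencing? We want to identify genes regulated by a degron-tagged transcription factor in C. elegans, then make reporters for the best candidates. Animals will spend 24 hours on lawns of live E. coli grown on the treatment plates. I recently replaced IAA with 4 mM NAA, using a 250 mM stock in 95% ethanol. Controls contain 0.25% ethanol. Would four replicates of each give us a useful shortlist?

Settle the plates first, or your shortlist may reflect hunger and alcohol however many replicates you collect. At 4 mM, NAA in ethanol shares IAA's drawback of supporting less bacterial growth than the potassium salt, K-NAA, in water. Your treated plates also contain 95% × 4 ÷ 250 = 1.52% ethanol, roughly six times your control.

Pour K-NAA and IAA plates at 1 mM, pairing the former with plain agar and the latter with 0.38% ethanol if you keep that stock recipe. Check the factor at 0, 30, 60 and 120 minutes, increasing the dose only if necessary.

Compare equally seeded lawns yourself, since the food effect is sparsely documented and may vanish at lower doses. If they differ, give every group the same quantity of concentrated bacteria.

Then measure a few expected target transcripts by qPCR under both auxins and their controls, in tagged and untagged worms. Neither auxin reliably gives the stronger phenotype, so a flat response needs checking on both. Sequence a condition with good depletion and comparable food, retaining the untagged groups to identify responses to the treatment itself.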